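When does "none" really mean "not at this strength"?

The yeast complex CORVET ties membranes together. On artificial vesicles with the 1–2% of the lipid PI3P customary for its relative HOPS, it looks inactive. With 10%, in a suitable lipid background, it works well.

In the fruit fly gut, the standard reporter of Notch signalling marks strongly signalling cells and leaves stem cells blank. A more sensitive reporter reveals that stem cells signal too, only weakly. In both cases, a threshold turns a difference of degree into an apparent yes or no.

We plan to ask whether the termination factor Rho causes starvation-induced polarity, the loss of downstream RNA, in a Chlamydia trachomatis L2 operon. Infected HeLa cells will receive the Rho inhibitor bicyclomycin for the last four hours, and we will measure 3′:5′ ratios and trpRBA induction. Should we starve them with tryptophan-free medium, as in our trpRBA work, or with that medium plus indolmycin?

The first option inherits its severity from another response, and may fall short of what this one requires.

| Role | Vesicles | Fly gut | Chlamydia |
|---|---|---|---|
| Modest input | Little PI3P | Weak Notch activity | Medium withdrawal |
| Responds | HOPS | Sensitive reporter | trpRBA |
| Stays silent | CORVET | Standard reporter | Polarity |

With no polarity to reverse, we might wrongly dismiss Rho. Fly workers can swap reporters, but polarity is our subject, so we must strengthen the input.

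Withdrawal can induce trpRBA about 100-fold and bring on persistence while leaving ytgCR, a gene capable of polarity, unpolarized, probably because host tryptophan keeps some tRNA charged. Starvation markers therefore cannot support a negative for our operon. Choose indolmycin, at 120 µM in tryptophan-free medium from 8 to 28 hours after infection, with replete and vehicle controls. Interpret the operon only if the positive control ratio, ytgD:ytgA, falls with indolmycin and recovers with 25 µg/mL bicyclomycin.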